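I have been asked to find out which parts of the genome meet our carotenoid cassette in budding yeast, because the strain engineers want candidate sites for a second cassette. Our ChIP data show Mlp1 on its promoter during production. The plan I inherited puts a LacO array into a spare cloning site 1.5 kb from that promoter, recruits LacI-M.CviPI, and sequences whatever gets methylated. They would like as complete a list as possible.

The spare site would save me a cloning step, but Mlp1 marks attachment to a nuclear pore. An array within about 3 kb of such an anchor can give a list several-fold to over tenfold shorter than one 6–9 kb away. Anchored DNA probably moves too little to carry the enzyme around, whereas a longer tether lets it leave stable marks on many regions. I need a new insertion.

First, I will measure from each candidate position to the nearest Mlp1 peak on both sides, and take one with 7–9 kb of clearance. Going much farther would increasingly bring in partners away from pores. A site at 2–3 kb would make sense only if the engineers wanted just the closest partners.

Next, I will insert 256 LacO repeats and induce the enzyme weakly for about two hours. I will choose the inducer dose that maximizes local methylation relative to a strain with enzyme but no array. That local signal tells me nothing about reach.

Then I will immunoprecipitate methylated DNA, sequence it, and count reads per nucleosome-depleted region, since fixed bins dilute the signal. A hit needs a log2 fold change above 0.7 over the control and an adjusted P below 0.05. It is long-distance if it lies beyond 30 kb or on another chromosome.

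Before handing over the list, I will check whether Mlp1 binding is commoner among hits than among all nucleosome-depleted regions, and whether deleting both MLP1 and MLP2 removes distant hits while sparing local ones. The best candidates get targeted 3C, as Hi-C would probably miss them.

My report will give the array-to-peak distance beside each count. The 7–9 kb range is a working choice, and local context may matter, so a sparse list would justify trying the other flank.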